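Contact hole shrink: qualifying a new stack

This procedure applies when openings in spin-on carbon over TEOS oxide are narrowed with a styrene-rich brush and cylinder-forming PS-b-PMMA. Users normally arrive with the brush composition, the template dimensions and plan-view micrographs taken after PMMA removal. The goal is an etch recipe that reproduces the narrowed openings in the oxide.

1. Prepare carbon and TEOS coupons, each with and without brush. Composition alone cannot predict wetting, because one brush can turn carbon PS-wetting yet leave TEOS PMMA-wetting.
2. Apply lamellar PS-b-PMMA at 1.25 times its period, anneal, and view optically. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Use bare oxide as the PMMA-wetting reference, since hot anneals make the free surface nearly neutral.
3. If the walls prefer PS and the floor prefers PMMA, expect a plug tens of nanometers thick. Such a floor collects a separate PMMA layer, and the attached PS piles up beneath the cylinder. This prediction does not cover PMMA-wetting walls.
4. Measure the residue by cross-sectional TEM, because plugged holes look open from above. Repeat whenever geometry, fill or grafting changes.
5. Divide that thickness by the in-hole etch rate and add overetch to time a directional oxygen plasma. Check the mask allowance, since the mask erodes too.
6. Run the oxygen and fluorocarbon etches, strip, and measure the oxide holes to confirm transfer.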